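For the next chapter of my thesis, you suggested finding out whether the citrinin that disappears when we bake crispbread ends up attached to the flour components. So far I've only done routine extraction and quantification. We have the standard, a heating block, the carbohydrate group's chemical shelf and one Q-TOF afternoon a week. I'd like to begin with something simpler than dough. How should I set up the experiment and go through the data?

Start by heating citrinin with soluble starch and, separately, glucose for reducing sugars and, if you can get it, Nα-acetyl-lysine for protein. Avoid methyl α-D-glucopyranoside, the usual starch mimic, because it can consume citrinin without giving identifiable conjugates.

1. For the small molecules, mix 10 µg of citrinin in solution with a tenfold molar excess of one partner in glass vials and dry under nitrogen. Heat at 160 °C for 10, 30 and 60 minutes in a fume hood. Run glucose first as your positive control.
2. Mix 100 mg starch with 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile). Evaporate overnight and heat uncapped at 140 °C for 60 minutes. Throughout, include citrinin alone, each partner alone and unheated mixtures, and repeat the best conditions in triplicate.
3. Digest the starch into measurable pieces with 2 mL water and 100 µL heat-stable α-amylase at 95 °C for 30 minutes. Cool, add 200 µL to 800 µL acetonitrile, centrifuge and dilute with water to 40% acetonitrile.
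4. Redissolve the other vials in 1 mL of aqueous acetonitrile. Quantify the remaining citrinin by your routine method, diluting as needed. Save the Q-TOF for digests, vials showing about 30–70% loss and their controls, and lower the temperature if everything has gone.
5. Run a C18 gradient of 5–95% acetonitrile with 0.1% formic acid, collecting m/z 100–1000 and MS/MS in both polarities.
6. Search within 5 ppm. Protonated citrinin is at 251.0914 and decarboxycitrinin at 207.1016. Intact sugar esters are barely seen, so subtract both water and CO₂: 369.1544 for glucose, 351.1438 after further dehydration, and 531.2072 and possibly 693.2600 for two and three glucose units. Check sodium and ammonium adducts too, and expect several isomers eluting before citrinin.
7. Use MZmine or MS-DIAL to find other features unique to the heated mixtures. A convincing conjugate has a fitting formula, citrinin-related fragments (207.102) and a neutral loss matching the partner. Structures remain tentative without NMR.

Look for citrinin or decarboxycitrinin ions at unexpected retention times too, since conjugates can break apart in the source. If nothing appears, try shorter heating and a hundredfold excess of the small partners.

Then try gluten with a protease, and crispbread, extracting the free toxin and digesting the residue with α-amylase and amyloglucosidase. The models show what can form, while finding the corresponding products in crispbread shows that binding happens during baking.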